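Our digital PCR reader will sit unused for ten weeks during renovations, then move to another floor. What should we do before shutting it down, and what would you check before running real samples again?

Ask the manufacturer for its storage and transport procedure, and whether moving it yourselves affects your service cover. Before shutdown, run a reference plate, freeze aliquots of that DNA, and back up data and settings.

If it's a droplet reader, idle fluidics are the main risk, so do the recommended flush, empty the waste and ask whether the oil should stay in. Remove any plate, fit the shipping locks and store it covered, away from the dust. Move it upright.

Afterwards, level it, let it reach room temperature, then load fresh oil and prime if applicable. Repeat the reference plate with no-template controls, looking for similar partition counts and amplitudes, clean blanks and concentrations within about 10%. If counts stay low after another flush, call service. Ideally, book annual maintenance for just after the move.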